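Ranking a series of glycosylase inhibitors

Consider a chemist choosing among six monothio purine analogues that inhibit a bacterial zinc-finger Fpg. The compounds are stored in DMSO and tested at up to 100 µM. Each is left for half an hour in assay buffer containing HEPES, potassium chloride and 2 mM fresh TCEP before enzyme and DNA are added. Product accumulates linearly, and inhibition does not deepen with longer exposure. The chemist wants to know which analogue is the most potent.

Ordinary dose-response analysis is appropriate here. Rankings of thiones become misleading when disulfide formed in the DMSO stock reaches the enzyme and oxidises its zinc finger. Apparent potency then reflects how far each stock has oxidised. That risk applies to buffers with no reductant or only about one equivalent of thiol, whereas a fivefold excess of TCEP is enough to suppress it. This buffer supplies at least a twentyfold excess before the enzyme arrives, so stock disulfide does not explain the inhibition.

Take the initial slope of each progress curve, subtract the enzyme-free background, and divide by the slope of a control containing the same amount of DMSO. Fit the resulting fractional activity to 1 / (1 + ([I]/IC50)^h), where [I] is the inhibitor concentration and h is the Hill slope. Keep enzyme and substrate concentrations identical across the series, because IC50 depends on assay conditions.

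Repeat with independent dilutions and rank the analogues by mean log IC50, giving confidence intervals. Advance the most potent, treating differences within experimental error as ties.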